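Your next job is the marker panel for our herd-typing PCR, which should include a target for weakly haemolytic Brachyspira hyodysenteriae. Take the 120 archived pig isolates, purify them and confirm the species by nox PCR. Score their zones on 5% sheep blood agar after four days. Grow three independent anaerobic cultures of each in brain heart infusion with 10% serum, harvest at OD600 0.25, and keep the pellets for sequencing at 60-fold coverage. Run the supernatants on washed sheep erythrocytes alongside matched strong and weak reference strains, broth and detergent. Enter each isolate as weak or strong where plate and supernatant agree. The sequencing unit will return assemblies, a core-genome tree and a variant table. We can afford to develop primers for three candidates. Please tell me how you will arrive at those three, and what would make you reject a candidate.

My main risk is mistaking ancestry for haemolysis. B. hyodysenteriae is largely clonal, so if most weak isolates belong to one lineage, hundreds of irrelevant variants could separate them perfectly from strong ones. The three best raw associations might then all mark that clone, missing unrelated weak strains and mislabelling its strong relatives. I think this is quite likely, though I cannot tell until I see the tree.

The labels need similar scrutiny, because matching the harvest density makes isolates comparable only at that density. Would they rank the same way later in growth? That cannot be worked out from the protocol. What has been found experimentally is that an isolate can look weak on agar and in early broth, then lyse as well as a strong strain once the culture is denser. Nobody can yet say how common this is, and replicates at OD600 0.25 would not reveal it.

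I will add a harvest near OD600 0.55 for every apparently weak isolate, with both references grown to match. Only those clearly below the strong reference at both densities will count as weak, and the others will be recorded as strong but density dependent.

With those labels on the tree, I will take the three loci that best distinguish weak isolates from close strong relatives, treating single-clade associations as lineage markers. Presence in strong isolates or poor primer specificity will disqualify a candidate.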